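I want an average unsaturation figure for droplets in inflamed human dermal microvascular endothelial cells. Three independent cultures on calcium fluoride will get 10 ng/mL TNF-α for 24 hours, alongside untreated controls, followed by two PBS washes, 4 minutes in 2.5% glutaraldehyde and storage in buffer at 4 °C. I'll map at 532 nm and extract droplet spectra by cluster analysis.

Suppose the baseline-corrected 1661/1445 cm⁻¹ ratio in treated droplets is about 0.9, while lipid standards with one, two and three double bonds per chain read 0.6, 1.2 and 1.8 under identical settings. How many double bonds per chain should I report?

The band near 1661 cm⁻¹ tracks cis C=C stretching, while that near 1445 cm⁻¹ tracks CH₂ bending. The standards give a ratio of 0.6 per double bond, so 0.9 corresponds to 1.5. Such calibrations were developed on pure lipids and oils, and assume that acyl chains of comparable length dominate both bands. Droplet cores are essentially small pools of oil, mostly esters of C16 to C20 chains, so they fit those assumptions reasonably well.

Glutaraldehyde could interfere by reacting with amine-bearing phospholipids and forming products that scatter near the C=C band. However, those phospholipids are confined to the surface monolayer, roughly one percent of the volume of a micrometre-sized droplet. The neutral core has no amines, and glutaraldehyde does not attack its double bonds as osmium tetroxide would. Shifting the result by even 0.2 double bonds would require about a 13% change in the ratio, which is implausible from this four-minute fixation.

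Other molecules can also contribute, notably protein amide I from surrounding cytoplasm and the sterol C=C near 1670 cm⁻¹. Cluster extraction favours pixels dominated by lipid, and both contaminants add to the denominator as well as the numerator. As a rough example, if protein with a ratio of 1.2 supplied a tenth of the 1445 cm⁻¹ signal, the true lipid ratio would be 0.87, or about 1.44 double bonds. A substantial error would need enough protein or sterol to give conspicuous bands near 1004 or 700 cm⁻¹, respectively, which can be checked in the same spectra.

The figure to report is about 1.5 double bonds per acyl chain in the treated droplets, with the spread across the three cultures. This is a Raman-estimated average over a mixture of saturated, monounsaturated and polyunsaturated chains, so a fractional value is entirely reasonable.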